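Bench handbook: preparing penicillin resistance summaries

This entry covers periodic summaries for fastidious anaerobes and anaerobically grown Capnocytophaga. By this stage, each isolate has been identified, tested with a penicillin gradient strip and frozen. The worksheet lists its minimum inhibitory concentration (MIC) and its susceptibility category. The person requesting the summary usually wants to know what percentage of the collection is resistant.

1. **Recover all strip-susceptible isolates, or a random sample, along with the resistant ones.** This matters most. Strips can read low enough to hide roughly half of penicillin resistance, and the misses all carry a susceptible label.
2. **Run agar dilution as the reference.** Prepare doubling dilutions across the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units, including reference strains to validate the run.
3. **Read after 48 hours anaerobically.** Extend only if drug-free controls grow poorly. Use one breakpoint so that the methods are comparable.
4. **Divide false-susceptible results by reference-resistant isolates.** Aim for 3% or less. Dividing by the whole collection disguises poor detection.
5. **Report the reference percentage.** After sampling, use p + (1 − p)q, where p is the confirmed strip-resistant fraction and q is the fraction of retested susceptible isolates proving resistant. Measure q yourself, because the size of the bias rests on little evidence.
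6. **Mark any unconfirmed rate as a probable underestimate.** Its confidence interval does not allow for low readings.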